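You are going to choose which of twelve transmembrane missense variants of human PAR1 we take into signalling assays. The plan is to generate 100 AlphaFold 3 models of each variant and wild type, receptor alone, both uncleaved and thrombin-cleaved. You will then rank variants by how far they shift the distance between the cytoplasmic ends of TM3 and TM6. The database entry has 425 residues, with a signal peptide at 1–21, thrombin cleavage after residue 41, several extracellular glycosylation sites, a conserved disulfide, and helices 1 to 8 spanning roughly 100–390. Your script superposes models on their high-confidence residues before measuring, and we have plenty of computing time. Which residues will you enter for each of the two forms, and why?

The 425-residue chain first loses its signal peptide in the endoplasmic reticulum, so the surface receptor is 22–425. Thrombin then releases 22–41, leaving 42–425, whose new amino terminus is the tethered ligand. That terminus has to begin exactly at 42, and the released fragment should not be supplied as a second chain.

Once entered, however, those residues go into a prediction with no membrane. The long extracellular segment and the cytoplasmic tail can be placed anywhere. If they merely wander at low confidence, superposition on confident residues removes their influence on the fit, and an internal distance does not depend on the fit anyway. Computing cost is no reason to trim either.

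The more serious destination is the receptor itself. With no G protein present, the tail could be packed into the cytoplasmic cavity between TM3 and TM6, holding open the very gap being measured. Ignoring its coordinates afterwards would not undo that. This is only a risk, but residues beyond helix 8 mainly serve phosphorylation and trafficking, whose partners are absent here, so keeping them offers little to offset it. Ending a few residues past 390 preserves helix 8 and removes most of the tail.

The amino-terminal segment could also stray, alongside the helices or even to the cytoplasmic face. I cannot remove it, though, because the ligand and its linker define the cleaved form, and 22–41 is the only difference between the forms. Missing glycans give it extra freedom but do not alter these boundaries, and both disulfide cysteines are retained.

Finally, the distances become a ranking. A hundred models reduce sampling noise, but AlphaFold may return much the same conformation despite a substitution or cleavage, so small shifts will be weak evidence.

I will enter 22–395 for the uncleaved form and 42–395 for the cleaved form, identically for wild type and all variants. Before ranking, I will check the models for either remaining terminus lodging in the cytoplasmic cavity. I am confident of the starts, fairly confident that trimming is worthwhile, and much less sure that the ranking will predict signalling.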